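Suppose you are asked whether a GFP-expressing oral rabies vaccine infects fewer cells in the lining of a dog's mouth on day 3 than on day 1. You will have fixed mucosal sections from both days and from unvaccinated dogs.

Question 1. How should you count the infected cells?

Find candidates by nucleoprotein (N) staining and record GFP separately, with matched settings and thresholds from the unvaccinated dogs.

Question 2. Why not just count green cells?

You could mistake lost fluorescence for declining infection. Some cells in vaccinated fox tonsil show only N, seemingly more at later times. That impression is uncounted and needs checking in dogs.

Question 3. Which count should you report?

Use GFP if N-only cells stay rare. If they are common or rising, apply cell-type markers, include intact epithelial cells with inclusions, and tally phagocytes and debris apart.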